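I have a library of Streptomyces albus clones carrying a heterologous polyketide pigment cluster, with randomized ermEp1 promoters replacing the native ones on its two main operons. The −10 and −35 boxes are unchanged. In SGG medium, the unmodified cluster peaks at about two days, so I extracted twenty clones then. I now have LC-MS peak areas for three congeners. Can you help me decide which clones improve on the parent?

Keep them all for now, because a two-day extract may underrate the best. These promoters can push first production from around 12 h to around 24 h, with accumulation continuing on day four.

Rescreen about a hundred clones near 90 h, expecting only a small minority to match the parent. Grow the leaders and parent in triplicate, measuring dry biomass and all three congeners every 12 h, with additional points between 12 and 30 h. Go to 96 h or beyond, until production flattens, and compare each strain at its own optimum. State onset as the window between the last negative and first positive samples.

At matching times, measure native and synthetic promoter reporters as (sample activity − promoterless activity) / dry biomass, and verify with cluster RNA. The delay has slender support, and screening itself might favor late promoters, so this check matters.

Finally, select on the product you want and test single replacements. Two strong promoters may enrich one congener, whereas an unequal pair may give the highest total.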